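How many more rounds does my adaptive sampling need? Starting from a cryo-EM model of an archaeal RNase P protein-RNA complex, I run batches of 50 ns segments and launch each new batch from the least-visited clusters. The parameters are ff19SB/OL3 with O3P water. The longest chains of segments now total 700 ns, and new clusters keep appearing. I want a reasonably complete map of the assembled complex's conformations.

Best answer: Pause and find out what makes those clusters new. Each segment inherits its parent's coordinates, so your structures have spent hundreds of nanoseconds in a combination that can break down protein organization. Every frayed loop looks rare, and your selection rule will keep choosing it.

Trace each lineage from the start. Plot RMSD for the proteins separately from the RNA, measure metal coordination distances, and open representative structures. If principal component loadings concentrate on tails and loops that are coming apart, the growing cluster count is no evidence of better coverage.

Reseed from the original model in fixed-charge water, with appropriate ion parameters and structural metals restrained. First run about four plain 500 ns replicas under each of ff14SB/OL3 with SPC/E and ff19SB/OL3 with OPC. The former may suit RNA rich in 2′-OH tertiary contacts better. OPC can undo complex RNA folds and protein-RNA interfaces on microsecond timescales, so check both sets of contacts in every subsequent round.

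These warnings rest on few systems, which is why you should run the comparison on your whole complex.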